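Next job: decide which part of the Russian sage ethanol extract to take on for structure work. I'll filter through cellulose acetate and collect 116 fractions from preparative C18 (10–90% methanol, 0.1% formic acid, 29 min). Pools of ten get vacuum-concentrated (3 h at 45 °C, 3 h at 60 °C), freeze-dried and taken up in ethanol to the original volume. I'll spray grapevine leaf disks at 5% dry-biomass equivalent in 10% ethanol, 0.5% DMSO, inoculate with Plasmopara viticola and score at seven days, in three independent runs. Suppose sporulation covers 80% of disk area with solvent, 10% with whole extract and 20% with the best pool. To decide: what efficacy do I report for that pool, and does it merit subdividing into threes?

Let's follow the active material from the extract to the leaf. Some could stick to the cellulose acetate, and very greasy compounds could stay on the C18 at 90% methanol. What elutes then spends six hours warm and initially acidic, so volatiles can leave and sensitive phenolic diterpenes can oxidise. Finally, polar residues might not redissolve fully in ethanol. Could we have lost the activity along the way?

For that to change our decision, the pools would have to come back weak. But our best pool has been through every step and still cuts sporulation from 80% to 20%. Restoring the original volume keeps it at the same biomass equivalent as the extract, so losses would tend to understate its activity. We may have missed another active compound, or converted one into an active product, but this pool is still worth following.

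Could we have added activity instead? Methanol and formic acid largely leave during concentration and freeze-drying, and the ethanol and DMSO in the spray are covered by our solvent control. Neither plausibly explains so large a drop.

So we report 75% efficacy relative to solvent, calculated as (80 − 20)/80, at 5% dry-biomass equivalent, alongside 87.5% for the whole extract. The pool achieves about 86% of the extract's effect, although that isn't a chemical recovery, because dose and response need not be proportional. Yes, we subdivide it, into groups of three, three and four fractions, and test those at the same equivalent dose beside the parent pool.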